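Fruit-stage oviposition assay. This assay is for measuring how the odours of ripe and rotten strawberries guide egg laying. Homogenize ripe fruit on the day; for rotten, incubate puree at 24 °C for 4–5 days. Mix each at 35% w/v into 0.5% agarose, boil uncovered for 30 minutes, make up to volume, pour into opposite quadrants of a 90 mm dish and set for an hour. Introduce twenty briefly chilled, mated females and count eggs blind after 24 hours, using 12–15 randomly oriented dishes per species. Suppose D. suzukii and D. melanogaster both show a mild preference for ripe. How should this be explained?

Let's follow a female as she wakes in the dish. She recovers from chilling within minutes and has a whole day to choose, but what can she smell? Both purees have been boiled uncovered for 30 minutes, which strips most of the ethanol, ethyl acetate and other light esters that distinguish fermenting from fresh fruit. Making up the volume returns only water, and the yeasts are dead, so they cannot renew the bouquet. Some acetic acid and heavier compounds remain, but she is essentially smelling two cooked purees, with their odours mingling in a small dish.

Now she walks across them, tasting with her legs and probing with her ovipositor. The ripe side retains more sugar, while the rotten side has different acids and microbial residues. Boiling agarose in acidic fruit also hydrolyses it, so the gels may be soft and unequal in firmness. These contact cues could easily produce a mild bias.

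Should we blame the use of puree in agarose itself? It removes the skin and firmness of real fruit, but that is reasonable when we want to isolate chemistry, and it would not by itself erase the odours. The boiling does that.

So we would best explain the shared mild preference as a response to what survives cooking, probably taste and perhaps texture. It does not show that both species favour ripe odour, and it may hide D. melanogaster's usual attraction to fermentation. We should dissolve the agarose separately, cool it to about 40 °C, add unheated puree and match firmness. To attribute the choice to smell, we should then place the fruit beneath mesh beside identical laying surfaces.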